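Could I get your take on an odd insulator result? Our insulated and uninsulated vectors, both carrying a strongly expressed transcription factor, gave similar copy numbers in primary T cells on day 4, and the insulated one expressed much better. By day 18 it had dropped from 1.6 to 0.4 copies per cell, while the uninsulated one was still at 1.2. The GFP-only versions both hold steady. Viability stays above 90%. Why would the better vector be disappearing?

Most likely it's disappearing because it expresses better. High levels of the transcription factor probably slow division, so untransduced and low-expressing cells take over, while the uninsulated vector stays at a tolerable dose. Your stable GFP controls argue against the insulator itself being harmful. Viability wouldn't show this, since a fourfold drop needs only about two lost doublings in two weeks.

The factor could also be killing high expressers gradually, with the dead cells disintegrating before you count them. Less likely, the insulated prep contributed more unintegrated DNA or plasmid on day 4, which has since diluted out.

To separate these, label cells with CellTrace Violet around day 4, then stain for the factor four days later, with a parallel Annexin V or active caspase-3 stain. Less dye dilution in high expressers means slowed growth, while more apoptosis means toxicity. If neither appears and the positive fraction holds as copies fall, suspect the day 4 measurement and check that DNA for plasmid backbone. A DNA-binding mutant in the insulated vector would confirm that the factor's activity is responsible.

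I'd keep the insulator and use a weaker promoter such as PGK, aiming for about one copy per transduced cell. If you need high expression, make it doxycycline-inducible and expand the cells first. Meanwhile, collect phenotypes early, because day 18 survivors are a selected population.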